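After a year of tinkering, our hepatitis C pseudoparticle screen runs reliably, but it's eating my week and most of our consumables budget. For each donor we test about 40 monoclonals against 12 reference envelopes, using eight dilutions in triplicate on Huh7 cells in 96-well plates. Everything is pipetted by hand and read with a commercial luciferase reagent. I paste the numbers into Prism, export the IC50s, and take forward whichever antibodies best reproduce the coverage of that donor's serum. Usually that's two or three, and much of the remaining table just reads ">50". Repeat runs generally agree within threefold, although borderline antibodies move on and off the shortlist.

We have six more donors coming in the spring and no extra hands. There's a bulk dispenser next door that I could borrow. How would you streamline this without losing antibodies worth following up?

I'd screen everything at 50 and 5 µg/mL in duplicate, then titrate only the best ten or so, also in duplicate. That takes you from 11,520 wells per donor to about 3,840, plus controls.

Shortlist on percent neutralization, because ">50" treats 45% inhibition the same as none, and that cutoff probably explains much of your shortlist's shuffling. Correlate each antibody's pattern across the 12 envelopes with the serum's, ignoring those that never rise above noise. Keep good matches, anything broad or potent, and anything that hits an envelope the others miss.

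Test this on your old raw data first. Pull out two replicates at the nearest concentrations and check that you recover your previous picks, including the borderline ones. If 50 µg/mL alone does the job, drop the second dose. If you lose good candidates, loosen the cutoff or add a third.

Check the old curves too, since an antibody can share the serum's specificity yet plateau below 50%. If several level off near or below that, compare serum titers with absolute IC20s across the panel, recording IC50 and maximum inhibition alongside. Your assay may be too noisy for 20%, so raise that threshold if irrelevant IgG reaches it or weak control antibodies start looking broad.

At the bench, I'd make these changes:

- Borrow the dispenser for cells, lysis buffer and substrate. Check its dead volume and run one uniformly infected plate to look for striping.
- Prepare antibody dilutions once in deep-well blocks and use them for all 12 envelopes.
- Make and titer single-use pseudoparticle aliquots before spring, aiming for at least ten times the no-envelope background after thawing.
- Try half the luciferase reagent, removing the medium first, and confirm it on your dimmest envelope.
- Give each plate six virus-only wells, background wells, an irrelevant IgG and a reference antibody, and fix the layout so a script can replace the pasting.

I'd only move to 384-well plates if cost is still limiting, since weak envelopes may lose too much signal and hand pipetting gets harder.

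Finally, test each donor's chosen two or three as a mixture alongside the serum. If gaps remain, go back to the screening table for antibodies with partial activity against those envelopes.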